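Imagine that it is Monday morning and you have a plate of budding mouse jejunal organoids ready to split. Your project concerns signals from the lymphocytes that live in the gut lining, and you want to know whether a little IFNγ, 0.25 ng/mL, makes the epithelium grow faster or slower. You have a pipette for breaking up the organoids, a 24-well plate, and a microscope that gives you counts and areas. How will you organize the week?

Your most important decision is to leave the IFNγ in the freezer until Tuesday. Monday's fragments are wounded, and even this small dose stops some from establishing if it arrives within minutes. After 90 minutes of recovery, it no longer does. Dose at plating and you may call a tolerated concentration toxic. Won't the vehicle wells account for that? No, because they show what wounding does alone, and this loss comes from the combination.

So on Monday, pool the fragments, note when you broke them, and put roughly 100 in each 30 µL Matrigel dome. When the domes set, add 500 µL of plain ENR, our medium with EGF, Noggin and R-spondin.

On Tuesday, 24 hours later for every well, count what has established and switch to IFNγ or vehicle. Replace those media on Thursday. On Saturday, go back to plain ENR. Why stop? IFNγ stimulates proliferation at first, but five days of it reduces the Lgr5-positive stem cells. Four days is a compromise that has not been proven harmless.

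Take your images on Sunday. Number mostly tells you about survival, and area tells you about growth. On Monday, split all wells at the same ratio, and count on Thursday. Divide treated by vehicle to get relative growth.

Don't be surprised if counts stay level in complete medium. To look for growth support, leave out EGF and add an EGF-neutralizing antibody. Alternatively, pair IFNγ with 10 ng/mL IL-10 to preserve stem cells, and include wells with IL-10 alone.

Finally, this timing comes from a single laboratory, and the mechanism is unknown. Check it on your first plate by also giving some wells IFNγ or vehicle immediately. Divide viable organoids by fragments seeded. If only immediate dosing costs you organoids, the toxicity depends on injury. If Tuesday's dosing does too, extend the rest or lower the concentration.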